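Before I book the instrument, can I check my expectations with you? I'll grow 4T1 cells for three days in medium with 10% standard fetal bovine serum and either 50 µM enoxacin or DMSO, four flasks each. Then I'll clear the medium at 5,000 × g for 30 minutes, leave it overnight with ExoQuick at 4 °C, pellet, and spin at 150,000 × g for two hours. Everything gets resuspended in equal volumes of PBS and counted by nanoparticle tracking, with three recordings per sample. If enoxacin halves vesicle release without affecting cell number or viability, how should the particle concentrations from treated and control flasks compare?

My first thought is that half the release should give half the count, but that only holds if nearly everything counted came from the cells. Standard fetal bovine serum brings its own vesicles, along with abundant lipoproteins and protein complexes. A 5,000 × g spin leaves most of these in suspension, ExoQuick precipitates them readily, and ultracentrifugation recovers the bovine vesicles along with the 4T1 ones. It may shed some light lipoproteins, but it cannot sort vesicles by origin.

How much would that matter? If serum supplied only a tenth of the control count, treated samples would read 55% of control, which is tolerable. If it supplied half, they would read 75%, and at nine tenths they would read 95%. With 10% undepleted serum, my rough expectation is that the background will rival or exceed three days of cellular output.

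I also wonder about aggregates formed during precipitation and pelleting, since tracking counts any sufficiently bright scatterer. These would add to the same background, largely because there is so much serum protein to precipitate. Extra debris from drug toxicity is unlikely, given unchanged viability and cell number.

So I expect the treated concentration to be well above half of control, roughly 75 to 95%, and possibly indistinguishable from it with four flasks, even though release really has halved. Before booking, I would switch the collection period to vesicle-depleted serum, or a shorter serum-free interval if the cells tolerate it. I would also incubate cell-free medium, with enoxacin or DMSO, and take it through the whole preparation, because depleted serum still contains particles. Once that blank is small and has been subtracted, the treated-to-control ratio should approach 0.5.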